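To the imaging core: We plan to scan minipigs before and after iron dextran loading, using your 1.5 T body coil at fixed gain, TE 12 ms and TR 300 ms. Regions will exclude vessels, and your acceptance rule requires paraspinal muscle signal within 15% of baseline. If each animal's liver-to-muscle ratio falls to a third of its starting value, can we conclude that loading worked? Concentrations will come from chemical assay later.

Dark vessels could mimic iron, but your regions leave them out.

You will be dividing by a tissue that varies too, and that can mislead whenever the reference's movement is comparable to the effect sought. With fixed settings and short TR, muscle can add enough scatter that plain liver signal gives a better iron calibration. It may well add some to your values.

However, you want only a yes or no about a very large change. Muscle would have to triple in brightness to produce that fall by itself. Even at the permitted 15% increase, the liver must have dropped below 40% of its starting signal.

So yes, after iron dextran, that result would show that loading worked. Go ahead with the ratio, using matching regions of about 10 × 10 mm in liver and muscle on one central slice, and report each animal's values before and after.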